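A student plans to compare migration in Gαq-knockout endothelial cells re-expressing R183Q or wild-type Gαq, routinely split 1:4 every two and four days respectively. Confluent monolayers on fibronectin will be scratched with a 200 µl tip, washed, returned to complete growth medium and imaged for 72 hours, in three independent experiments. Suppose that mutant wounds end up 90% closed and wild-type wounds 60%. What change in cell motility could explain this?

My first thought is that the mutant cells crawl faster or more persistently, but I need to ask what else fills a scratch. Splitting 1:4 allows two doublings, so the mutant doubles roughly every 24 hours and the wild type every 48. Over 72 hours in complete medium, that permits about an eightfold expansion against a little under threefold.

Would that matter in a confluent monolayer? Contact inhibition will keep growth well below those figures, but scratching releases the cells near the edge, and nothing here stops them dividing. The mutant only has to cover 1.5 times as much area as the wild type, while its potential advantage in cell number is about 2.8-fold. If the edge cells managed only half their usual number of doublings, the advantage would still be about 1.7-fold. Extra cells don't translate exactly into covered area, but division is plausibly large enough to account for the whole gap, and three independent experiments would simply reproduce it.

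So I don't need any change in motility to explain 90% against 60%. The mutant could be moving at the same speed, or even more slowly, and faster proliferation is the likeliest contributor on the facts given. I would repeat the assay with division blocked in both lines, using a titrated mitomycin C pretreatment and confirming arrest with EdU. I would also measure closure over the first 8–12 hours and track individual edge cells for speed and persistence. Only a difference that survives those tests should be called migration.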